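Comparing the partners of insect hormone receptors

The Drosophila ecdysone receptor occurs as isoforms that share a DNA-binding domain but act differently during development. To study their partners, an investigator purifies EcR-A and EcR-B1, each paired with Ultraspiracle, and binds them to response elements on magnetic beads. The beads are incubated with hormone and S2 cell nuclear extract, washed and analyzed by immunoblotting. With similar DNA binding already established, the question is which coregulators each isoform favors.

Titrate each isoform through the complete pulldown, and select the lowest input that recovers a known shared coactivator at close to its maximum. Taiman is a reasonable benchmark. Use a twofold series, such as 0.06 to 4 µg, with a no-receptor blank, and widen it if the best signal falls at an edge. Keep DNA, hormone, extract, volume, timing and washes at their final settings. Verify the choice with a second coactivator, and check loading with a protein that binds the beads regardless of receptor.

Equal loading seems fairer, but recruitment does not always rise with input. It can decline below the DNA's nominal capacity, even when free receptor is discarded before extract is added. Because optima may differ several-fold despite similar DNA binding, one common dose can make the stronger recruiter look weaker. How widely this occurs is unknown, so each new factor, template or extract needs its own series.

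Compare the isoforms at their separate optima on one gel, using three independent pulldowns. Give absolute recovery alongside (coregulator signal − blank) / retained receptor, measured through a common epitope. This ratio does not measure affinity, and differences need confirmation at nearby doses and in cells.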